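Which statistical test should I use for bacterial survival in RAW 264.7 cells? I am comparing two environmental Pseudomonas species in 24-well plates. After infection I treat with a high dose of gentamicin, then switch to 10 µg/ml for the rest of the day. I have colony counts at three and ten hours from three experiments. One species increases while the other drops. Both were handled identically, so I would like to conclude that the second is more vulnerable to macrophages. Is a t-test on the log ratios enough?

That test is reasonable, but first repeat the experiment without gentamicin between hours three and ten. Macrophages take in medium by pinocytosis, so over hours even a low aminoglycoside dose can act on the bacteria inside. The more sensitive species loses more, which means identical handling does not cancel the bias. The drug alone can create a significant difference.

1. Measure killing over time for both species in your culture medium. Pick the lowest dose that kills both completely in one to two hours.
2. Infect for one hour at about one bacterium per cell, and plate the inoculum. Wash three times and apply that dose for two hours.
3. Rinse each well three times with 1 ml of warm drug-free medium. Lyse and plate your baseline wells.
4. Add about 500 µl of warm complete medium with no antibiotics to the others. This is the change that matters most, so check that your bottle has no penicillin or streptomycin either.
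5. Plate supernatant after the rinses, at intermediate times and just before the end.
6. At ten hours, inspect the monolayer, wash, lyse and count colony-forming units (CFU).

Percentage uptake is 100 × baseline CFU / inoculum CFU. Survival is final CFU / baseline CFU, and you can run your test on its logarithm.

Supernatant CFU per well should remain small relative to lysate CFU. If they do not, improve the kill and washes, replace the medium periodically, or shorten the incubation. If you cannot manage without some gentamicin, use the lowest effective dose and keep drug-free wells beside it.

You cannot adjust your existing counts, because no correction factor or safe dose has been established. Running both conditions together will show how large the effect is for your species. Distrust a gap that appears only with gentamicin and goes against the more sensitive one.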